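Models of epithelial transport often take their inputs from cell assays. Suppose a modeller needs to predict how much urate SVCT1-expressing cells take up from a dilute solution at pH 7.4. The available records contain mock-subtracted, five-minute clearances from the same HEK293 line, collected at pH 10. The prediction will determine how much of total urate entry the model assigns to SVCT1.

Use the low-concentration clearance with a provisional correction factor of one, so that influx equals clearance times concentration. SVCT1 carries urate about equally well at both pH values over five minutes, which is why alkali can be used to dissolve urate for saturation curves. Assuming that dianion formation and stress leave only 40% activity would inflate the predicted influx about 2.5-fold.

Because supporting data are sparse, verify the factor with 10 µM urate in both buffers, subtracting their respective mock values. Agreement justifies transferring Vmax/Km, but neither constant separately.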